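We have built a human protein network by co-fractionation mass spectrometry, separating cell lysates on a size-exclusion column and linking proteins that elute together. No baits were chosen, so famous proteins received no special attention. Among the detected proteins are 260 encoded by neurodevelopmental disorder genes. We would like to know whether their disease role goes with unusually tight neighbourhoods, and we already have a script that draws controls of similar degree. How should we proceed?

Compare your proteins with non-disease sets that have the same functional composition. Avoiding bait selection reduces study bias, but complexes really are dense and metabolism really is sparse. Degree matching leaves this problem too, since proteins with equal partner counts can work in very different neighbourhoods. If your list favours large complexes, that alone could raise its clustering.

1. Collect Gene Ontology biological process annotations with their ancestors. Drop electronic annotations and those inferred from physical interactions, which would make the test circular.
2. Select terms annotating at least n genes whose children each annotate fewer. Start at n = 500 and adjust to get several dozen terms.
3. Retain only annotated genes in your network. Remove neurodevelopmental and related disease genes from the control pool.
4. Draw a random set S as large as the retained disease set D. Calculate Σₜ(Dₜ − Sₜ)², where Dₜ and Sₜ count genes carrying term t.
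5. Propose exchanging a random member of S for a random pool gene outside S, and accept only if the distance falls. Stop at zero or 100,000 proposals, confirming a plateau. Filling each term separately fails because every gene brings other annotations along.
6. Restart independently for 1,000 sets, and draw unmatched sets from the same pool.
7. Verify that matched sets have much smaller distances and reproduce D's mean number of terms per gene. Inspect their overlap, because near-identical sets make an unreliable null.
8. Plot disease clustering quantiles against both controls across the interquartile range. At each quartile, estimate p as the fraction of control sets at least as extreme. Repeat with finer terms.

Report both comparisons. A vanishing gap is consistent with functional composition, while a lasting one exceeds the annotated functions without establishing cause. Evidence comes mainly from broad disease sets, so measure the effect for yours. Unannotated proteins remain outside the conclusion.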